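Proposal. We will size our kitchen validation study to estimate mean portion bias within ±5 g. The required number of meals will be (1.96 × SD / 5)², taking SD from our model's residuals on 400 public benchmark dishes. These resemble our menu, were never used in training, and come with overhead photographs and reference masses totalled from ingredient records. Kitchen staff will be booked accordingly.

Review. Overfitting would normally make me doubt the pilot spread, but these dishes were held out. My concern is that a variance is being borrowed from comparisons with compiled totals. Rare recording blunders pass intact into such totals, and the variance may then mostly describe the blunders.

With a true SD of 50 g, you need about 385 meals. Just one ingredient overstated by 4 kg would raise that SD to roughly 206 g and your requirement to about 6,500. You could judge an affordable study impossible.

Please add a reference audit before anyone calculates residuals. It should screen dish masses for impossible values, test ingredient weights against normal servings and stated totals, and review photographs of the suspects. Change weights only on independent evidence, preserve real large portions, and document any irreparable records you exclude. Then present SD, mean absolute error and agreement limits for both the original and corrected labels, with the numbers affected, and book staff from the corrected SD.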